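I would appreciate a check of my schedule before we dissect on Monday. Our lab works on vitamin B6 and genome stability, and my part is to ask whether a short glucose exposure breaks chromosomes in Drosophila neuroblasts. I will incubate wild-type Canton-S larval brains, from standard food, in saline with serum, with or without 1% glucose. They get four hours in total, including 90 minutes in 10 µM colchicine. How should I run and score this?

Your schedule is suitable. Glucose interferes with colchicine arrest in pyridoxal kinase mutant brains, which lack sufficient pyridoxal phosphate, and there tyrosine is added to help the spindles disassemble. Your larvae are normally fed wild type. Their brains lose their spindles in colchicine even at 1% glucose, so the standard preparation applies.

Place each group in 2 mL of 0.7% NaCl with 10% fetal bovine serum at 25°C, with glucose in one dish. When 2.5 hours have passed, add colchicine to 10 µM in both dishes. At the four-hour mark, move on to hypotonic treatment, fixation and squashing.

Try to collect 800 metaphases per condition from no fewer than eight brains, and code the slides before reading them. Express each brain's result as 100 × aberrations / metaphases, then compare the two sets of brains. Both are likely to stay below about one aberration per 100 cells. Report the difference with a confidence interval, since so few breaks cannot exclude a small effect.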